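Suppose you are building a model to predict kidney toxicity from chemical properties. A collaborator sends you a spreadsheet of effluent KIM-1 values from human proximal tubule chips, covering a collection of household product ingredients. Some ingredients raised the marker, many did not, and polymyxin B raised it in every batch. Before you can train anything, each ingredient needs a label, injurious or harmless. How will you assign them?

Most of you would label every flat row harmless, since the control worked. But polymyxin B speaks only for its own type of injury. Other compounds can kill cells while KIM-1 stays put, even at ten times the dose. We don't know how many do, and your model would learn those mistakes. So mark those rows unknown. Request live/dead and nuclear counts in dosed and control chips, with viability calculated as 100 × (nuclei − dead cells) / nuclei, plus LC–MS/MS of inflow, outflow and lysates. Assign a negative label only when the compound arrived and viability held.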